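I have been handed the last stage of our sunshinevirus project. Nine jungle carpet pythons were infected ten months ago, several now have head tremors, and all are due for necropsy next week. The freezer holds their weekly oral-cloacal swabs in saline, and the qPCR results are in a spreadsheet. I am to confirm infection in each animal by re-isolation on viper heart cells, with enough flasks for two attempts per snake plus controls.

The tremors tempt me towards brain, but this late it tends to yield nothing in culture, even when visibly damaged. I will send it for histology.

Shedding lasts for months and fluctuates, so I will search each snake's entire qPCR record, including the early weeks, for its highest-load swab. That fluid gets the first flask, after vortexing, clarifying and 0.45 µm filtration, with antibacterials and antifungals in the medium. Pooled liver and kidney, homogenised and clarified, get the second. I will passage weekly, watch for syncytia and confirm by supernatant qPCR.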